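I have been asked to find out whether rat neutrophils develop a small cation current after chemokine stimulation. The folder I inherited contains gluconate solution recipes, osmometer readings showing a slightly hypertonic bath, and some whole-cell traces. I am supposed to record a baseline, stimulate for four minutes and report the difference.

My subtraction would credit the chemokine with anything that grows after break-in. In mouse and human neutrophils, dialysis alone turns on the volume-regulated anion current despite hypertonicity, and even gluconate permeates. Rats may differ, so I will follow unstimulated cells for the same duration.

Since nothing needs delivering through my pipette, I will use amphotericin perforated patch, which leaves that current essentially silent, while watching for spontaneous oxidase activation. If I must rupture cells, I will keep 100 µM NPPB in the bath, once I know the chemokine response tolerates it.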